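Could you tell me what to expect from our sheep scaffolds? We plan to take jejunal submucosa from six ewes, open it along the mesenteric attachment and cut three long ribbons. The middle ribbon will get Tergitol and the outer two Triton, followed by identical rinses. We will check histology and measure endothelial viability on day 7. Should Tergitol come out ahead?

I can't predict that, because treatment is tied to location. Whenever two measurements cover different ground, a difference between places can masquerade as a response. In growing minipigs, for instance, a skull opening comes to frame different cortex, so labelled sites hidden under bone can suggest that expression has failed.

Your ribbons are similarly two different windows on the gut wall. If the middle is better for cells, you will overrate Tergitol. If it is worse, you might discard the better detergent.

Pig jejunal submucosa has smooth and wrinkled regions that lengthwise cuts can separate. Smooth tissue gives roughly 40 percentage points higher day-7 viability, enough to flip a ranking despite matching histology. In sheep this is only a suspicion, so photograph your sheets and mark any change in texture. Divide each region, or each ribbon if none is visible, randomly between both detergents. Compare regions under the same detergent to see whether location matters, and rank detergents within regions, with ewes as replicates.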